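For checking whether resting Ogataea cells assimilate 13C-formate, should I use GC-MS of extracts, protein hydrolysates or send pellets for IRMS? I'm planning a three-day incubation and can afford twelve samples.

I'd use GC-MS of extracts, with the main harvest at about 24 hours. Resting cells make little protein, so old material swamps hydrolysates. With formate as the only energy source, label in free amino acids can fade by day three despite refeeding, probably because the cells starve and old biomass dilutes the pools.

The timing may differ in Ogataea, so I'd divide the twelve samples this way:

1. Take three labelled cultures at 2 to 6 hours to catch early incorporation.
2. Sample the same three at 24 hours, or sooner if formate consumption drops sharply.
3. Sample them again at 72 hours to see whether the label persists.
4. Take three unlabelled formate controls at 24 hours for the baseline.

Start around OD 10 to 20 with 20 mM labelled formate in well-aerated 100 mM phosphate at pH 6, checking pH and formate every 5 to 12 hours and replacing what was consumed. Quickly filter about 5 mg dry weight, extract in hot 75% ethanol and make TBDMS derivatives. Examine serine, methionine, glycine, alanine and aspartate, correcting for natural abundance. Label in serine and methionine, especially in fragments lacking the carboxyl carbon, suggests folate-mediated entry, while label mainly in aspartate suggests refixed CO2.

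Freeze spare washed pellets at every point. IRMS is better if you need total carbon retained or the extracts show under about 1% excess label, but residual formate and refixed CO2 also count, so it needs killed-cell and 13C-bicarbonate controls. Hydrolysates become the better choice if the cells grow. Labelling alone can reflect exchange, so it won't prove net carbon gain.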